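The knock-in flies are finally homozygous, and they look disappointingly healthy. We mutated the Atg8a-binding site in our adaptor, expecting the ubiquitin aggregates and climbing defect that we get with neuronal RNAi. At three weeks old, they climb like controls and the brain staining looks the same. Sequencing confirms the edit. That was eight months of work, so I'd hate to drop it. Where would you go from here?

I'd keep going. Three weeks is young for a partial autophagy defect, and a binding-site mutant is often milder than losing the whole protein. Start ageing cohorts now for five and seven weeks, with about 100 flies per genotype, sexes separate and backgrounds matched. Put the allele over a null or deficiency too, and challenge a cohort at 29 °C.

Meanwhile, blot Triton-soluble and insoluble head fractions for ubiquitin, Ref(2)P and your adaptor. This can reveal changes that staining misses, and adaptor accumulation would suggest that the edit has impaired its turnover.

The next possibility is that the mutant still reaches Atg8a through a second site or a partner. Check co-IP from heads and colocalisation in starved larval fat body, if it's expressed there. If the association is gone, another receptor may be compensating, so try removing one copy of ref(2)P or Atg8a.

I'd also test the RNAi now, since its phenotype could be off-target. Use a non-overlapping hairpin or a null, ideally with RNAi-resistant rescue. A healthy null would cast serious doubt on the original result.

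If the null is sick, binding is gone and aged, stressed knock-ins stay normal, you have good evidence that the adaptor protects neurons without direct Atg8a binding. That is a worthwhile result, and one you needed this fly to get.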